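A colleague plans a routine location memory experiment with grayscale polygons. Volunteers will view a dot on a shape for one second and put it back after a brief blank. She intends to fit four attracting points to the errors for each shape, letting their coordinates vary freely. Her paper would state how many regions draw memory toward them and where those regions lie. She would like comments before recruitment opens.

Remembered dot positions, handed from one person to the next, collect in graded clusters toward a simple shape's edges and vertices, and these outnumber the classic prototypes. Her fit cannot discover this. Even if its four points move to the corners, the number four goes untested. Raising the preset count is no general cure, since 20 prototypes still approximate natural scenes poorly.

I recommend that she estimate the entire density through serial reproduction. For each polygon, she should seed about 500 chains uniformly at random. Every trial needs a one-second display, a one-second gap and a response on a randomly displaced image. That response is shown to a newcomer to the chain, for about 20 rounds. Once she has confirmed that the distribution is no longer changing, she should smooth the endpoints with a Gaussian kernel of 0.025 of image size.

A tally of peaks will depend on smoothing and sample size, so it is no validated number of attractors. The paper should present the full map, describe each region's position, strength and elongation, and give viewing time and kernel width beside any tally.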